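This method is for culturing anterior chick explants without node and streak on the vitelline membrane, when brain shape or marker order matters. If explants cut at stages HH4-HH5 are loosely confined with the midline slot left open, their order is often reversed within a day. The forebrain and midbrain marker OTX2 then lies behind the hindbrain marker KROX20. Only some explants form the backward protrusions involved, more often those cut at later stages.

The reversal comes from the geometry of the cut, not from losing the node's polarity signals. In HH4 explants, the halves of the split neural plate develop separately, collide and fold back into the gap. Loose confinement may contribute by letting the tissue spread, or the open slot alone may be responsible.

Close the slot and confine the explant tightly. In filter-paper (EC) culture, cut away the node, streak and posterior part of the embryo, which leaves a slot in the midline. Push the two sides together with an eyelash knife until they touch. With a soldering iron at 250°C, burn small spots in the membrane to form a barrier all around the explant, close to its edge. Confirm that the edges still touch, record the original head-to-tail axis and incubate for 24 hours. In HH4 explants, closure and tight confinement together give a healed midline, normal marker order and sharper boundaries.

Co-stain every explant for CHORDIN and analyse positives separately, since they contain leftover or regenerated node-derived tissue. Expect to set aside roughly a fifth at HH4. Order can be scored only where both markers appear, and about a third of HH4-HH5 explants lack KROX20, so prepare extras. Include tightly confined intact embryos to control for confinement itself. If a closed explant still reverses, film further ones to see whether the slot reopens before blaming patterning.

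The fix holds for HH4 explants over about a day, and it does not restore the ventral markers SHH and NKX2.1 in CHORDIN-negative tissue. Both steps are cheap, so take them at other stages and in longer cultures too, and check that the midline stays healed. Before reworking a different culture method or a protocol for another species, compare about ten open, loose explants with ten closed, tight ones.

The open, loose setup is adequate when you only score whether a marker appears. Whenever shape or position matters, push the edges together and confine tightly by default.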